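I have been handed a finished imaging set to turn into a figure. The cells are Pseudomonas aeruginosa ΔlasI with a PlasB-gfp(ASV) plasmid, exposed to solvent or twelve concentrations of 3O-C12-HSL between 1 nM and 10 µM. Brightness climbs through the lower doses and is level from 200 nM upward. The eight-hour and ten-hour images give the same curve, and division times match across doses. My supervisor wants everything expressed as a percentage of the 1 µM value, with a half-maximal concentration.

Curves like this form as added signal activates LasR and GFP accumulates until degradation and growth balance its production. Dividing by one dose gives a percentage of maximum only if that dose lies on the plateau.

I would worry if the series stopped at 1 µM while still climbing, because some setups need considerably more. Mine is level from 200 nM through 10 µM, so 1 µM is a sound reference. The host also retains chromosomal lasR, which removes any reliance on a possibly silent Plac-lasR cassette. GFP(ASV) can have a half-life of around six hours in this species, but my two late time points agree.

I will therefore normalize as requested, using 100 × (F − Fsolvent)/(F1µM − Fsolvent), where F is mean cell intensity. Then I will fit a Hill curve and report its midpoint with a confidence interval. Sensitivity is inconsistent across labs, so I will check the fit against each replicate and label the midpoint as belonging to our conditions.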